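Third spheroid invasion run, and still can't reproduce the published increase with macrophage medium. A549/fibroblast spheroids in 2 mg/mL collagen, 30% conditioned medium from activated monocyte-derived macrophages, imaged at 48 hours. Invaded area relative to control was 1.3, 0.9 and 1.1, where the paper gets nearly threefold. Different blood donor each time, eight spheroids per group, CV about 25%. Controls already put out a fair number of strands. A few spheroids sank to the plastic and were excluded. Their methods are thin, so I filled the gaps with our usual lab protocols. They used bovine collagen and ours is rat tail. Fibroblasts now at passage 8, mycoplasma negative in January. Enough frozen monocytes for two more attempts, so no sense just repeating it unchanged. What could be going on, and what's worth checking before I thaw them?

My best bet is weak conditioned medium, with high baseline invasion hiding any effect. Donor variation could contribute, but a 25% CV wouldn't conceal a threefold increase.

I'll test leftover medium for TNF and IL-6 (CCL18 if IL-4 activated) and ask the authors about activation, collection timing and collagen. Low levels would mean denser macrophages or a different collection window. If the protocol washes out LPS after a day, it may discard the early TNF burst, so I'd try the first day's medium alongside a cell-free stimulus control.

Collagen is next, since bovine is usually pepsin-treated and forms a more open network. Before thawing, I'll compare both collagens in low and usual serum, with or without 5 ng/mL TGF-β1, imaging at 24, 48 and 72 hours. A pre-gelled underlayer should stop the sinking.

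If nothing responds, I'll try earlier fibroblasts and fewer per spheroid. Once something does, one thaw goes on testing 30% and 50% medium, leaving one for confirmation.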